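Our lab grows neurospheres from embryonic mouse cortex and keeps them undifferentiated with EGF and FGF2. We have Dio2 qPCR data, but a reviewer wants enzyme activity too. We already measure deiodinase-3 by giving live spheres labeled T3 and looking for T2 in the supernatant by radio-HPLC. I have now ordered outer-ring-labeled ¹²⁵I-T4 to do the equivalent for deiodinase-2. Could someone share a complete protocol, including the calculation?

Make two changes: sonicate the spheres, and put unlabeled T3 in the reaction. Seeing T2 outside cells doesn't mean newly made T3 will get there. Precursor-rich cerebral organoids can have active deiodinase-2 (D2) without detectable T3 in their medium. The cells may hold on to it, which is unproven, or deiodinase-3 may degrade it. I don't know whether mouse neurospheres do the same, but you can check by running live wells beside the sonicates.

Treat these amounts as starting values.

1. Clean the tracer on LH-20 on the assay day.
2. Collect several pools per preparation at the same culture age, and rinse them in cold PBS.
3. Sonicate on ice in 0.1 M phosphate buffer containing 1 mM EDTA and 0.25 M sucrose.
4. Remove a portion for protein determination, and bring the remainder to 20 mM dithiothreitol.
5. In 200 µL of that buffer, mix 50–100 µg protein, roughly 100,000 cpm tracer, 1–2 nM T4 and **10 nM unlabeled T3**. The T3 competes for deiodinase-3 and so spares your labeled product.
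6. Hold samples and tissue-free blanks at 37°C for 1–3 hours.
7. Add 400 µL cold methanol to the **entire reaction**, which also recovers protein-bound hormone, and centrifuge.
8. Dilute the supernatant with 20 mM ammonium acetate and run your radio-HPLC.
9. Divide T3 counts by total counts and subtract the blank's value to obtain F. Activity is 2 × F × total pmol T4 ÷ (mg protein × hours). You double F because half the converted label becomes iodide.
10. Average the pools into one value per preparation.

Confirm that product scales with time and protein, with less than 20% of the T4 used. Radioactive iodide and T3 should increase about equally. If you see T2 or reverse T3, add more unlabeled T3. Genuine D2 conversion of tracer should fall with 100 nM unlabeled T4 and mostly withstand 1 mM propylthiouracil.

Keep the T4 concentration fixed across comparisons, and tell the reviewer that the result represents enzyme capacity rather than hormone output by living spheres.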